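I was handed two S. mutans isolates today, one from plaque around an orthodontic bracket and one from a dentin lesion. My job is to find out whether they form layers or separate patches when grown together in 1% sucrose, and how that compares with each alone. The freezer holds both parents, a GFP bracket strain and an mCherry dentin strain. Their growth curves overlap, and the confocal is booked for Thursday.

It is tempting to mix what is already in the freezer. But if I saw red patches, would they belong to the dentin isolate or to its construct? An mCherry construct can turn one isolate's lawn into aggregates and do nothing visible to another. Overlapping growth curves will not help me, and neither would crystal violet, because neither records where the cells sit.

So my first task is to make a red bracket strain and a green dentin strain. I need to see both isolates in both colors, each growing alone, before I choose a pair.

With the parents, that gives me six separate cultures, which I will repeat in at least three independent experiments. All get the same counterstain, spectrally clear of the reporters, so I can measure parents and derivatives on equal terms. Fluorescent dextran will show the glucan. From at least five stacks per sample, I will record lawn or aggregate form, coverage, aggregate size and thickness.

I am setting the rule now. A strain is out if it consistently sits further from its parent than replicate variation allows. That applies to the green ones too.

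If only the red dentin strain fails, I will use red bracket with green dentin, and no data from the failed pairing will enter my averages. If all four pass, I will mix them both ways and check that the layers or patches stay with the isolate. If I cannot assemble a passing pair, I need a different vector or reporter.

Then I can answer the question. I will grow the selected strains alone and 1:1, keeping total inoculum equal, and measure height, volume per area and overlap. Layers demand side views as well as projections. Each strain's reference will be that very strain alone.

I may find nothing wrong. The evidence is slight and does not separate the protein from its resistance marker, so I have grounds to test mCherry but none to ban it.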